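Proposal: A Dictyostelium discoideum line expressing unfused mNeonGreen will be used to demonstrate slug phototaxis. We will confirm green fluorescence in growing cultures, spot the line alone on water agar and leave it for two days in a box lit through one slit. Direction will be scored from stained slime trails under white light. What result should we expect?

Review: A label verified before differentiation may be gone afterward, because cells revise which proteins they retain. That could well happen here: mNeonGreen with its C-terminus free can largely disappear in slugs, probably by degradation. Accounts from different labs conflict, so a fluorescence study would need to check, and would do better to start with Achilles.

To mislead, though, fading must enter the measurement. Every slug on this plate belongs to one line, and a dark slug leaves a trail just as a bright one does. Expect trails heading predominantly toward the slit. Keep the present line, stain the trails, and measure each start-to-end angle relative to the light.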